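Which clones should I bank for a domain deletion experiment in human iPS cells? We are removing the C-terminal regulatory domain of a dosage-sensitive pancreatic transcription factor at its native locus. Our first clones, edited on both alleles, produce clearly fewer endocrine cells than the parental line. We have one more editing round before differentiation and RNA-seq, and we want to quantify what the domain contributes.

Make deletion-over-null clones in this round, and let protein abundance pick your main mutant. Bank them with your homozygotes, unedited controls, heterozygous nulls and complete knockouts, keeping several independent clones of each.

Losing a regulatory domain can leave cells with double or triple the usual amount of the factor, possibly through lost self-repression. Quantity then makes up for some of the missing function. Your reduced endocrine yield shows that the domain matters, but the reduction at normal dosage could be larger.

Before making libraries, run intracellular flow on progenitors at the same stage, using an antibody that binds outside the deletion. Take geometric means and work out R = (mutant − knockout)/(unedited − knockout). Lead with the mutant genotype whose R is closest to one, and record endocrine yield for both. Heterozygous nulls tell you what losing a copy does by itself, which matters especially if deletion-over-null cells undershoot.

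This behavior is documented for one B cell factor and may not apply to yours. If staining shows no increase, use your homozygotes.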